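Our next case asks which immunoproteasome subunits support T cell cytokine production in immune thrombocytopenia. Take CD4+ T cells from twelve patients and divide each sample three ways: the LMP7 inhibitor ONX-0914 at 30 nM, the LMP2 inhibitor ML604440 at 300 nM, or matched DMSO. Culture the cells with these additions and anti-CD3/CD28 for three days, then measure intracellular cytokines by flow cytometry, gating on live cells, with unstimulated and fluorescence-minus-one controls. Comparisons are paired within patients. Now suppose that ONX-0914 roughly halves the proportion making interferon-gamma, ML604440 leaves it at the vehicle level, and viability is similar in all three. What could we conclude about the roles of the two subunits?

We should notice the three-day exposure. ONX-0914 prefers LMP7, but it binds irreversibly, so even at 30 nM it may progressively inactivate LMP2 too. Does the negative ML604440 result make that irrelevant? It does not, because we would see the same pattern if suppression required blocking both subunits. We can conclude that ONX-0914 reduces interferon-gamma production without evident toxicity, and that LMP2 inhibition alone is insufficient, provided ML604440 engaged its target. We cannot conclude that LMP7 inhibition alone suffices, or that LMP2 plays no part. To decide, we would measure subunit occupancy at day three and test a more selective LMP7 inhibitor with and without ML604440.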